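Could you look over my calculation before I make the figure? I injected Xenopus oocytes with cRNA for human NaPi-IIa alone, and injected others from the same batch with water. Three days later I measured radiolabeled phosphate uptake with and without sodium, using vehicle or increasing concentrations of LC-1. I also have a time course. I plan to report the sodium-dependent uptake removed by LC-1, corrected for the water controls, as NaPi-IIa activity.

Your calculation is appropriate. LC-1 sensitivity misleads when NaPi-IIb or NaPi-IIc shares the membrane with NaPi-IIa, because the compound inhibits all three. That happens in human kidney vesicles, where isolating NaPi-IIa takes a selective blocker such as BAY-767. You introduced only NaPi-IIa, and the water controls account for the oocyte's own transport, so a second inhibitor is unnecessary.

Use your time course to confirm that the incubation fell within the linear range, and check that all groups received equal DMSO. For every treatment, subtract sodium-free uptake from uptake in sodium. Then subtract the corresponding difference for water-injected oocytes.

Call the corrected vehicle value V, and call the corrected value on the LC-1 plateau P. Plot V − P as NaPi-IIa activity, in picomoles per oocyte per minute. With full inhibition, P should approach zero. If it does not, the block is probably incomplete, and V itself is the better measure of expressed activity. Repeat with oocytes from other frogs, since expression varies between batches.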